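Dear colleague,

Electrospray mass spectrometry is meant to list the molecules in an extract. With certain bacterial surfactants, it lengthens the list. Molecules bearing one sugar give weak signals for two, probably by picking up loose sugar inside the instrument. Even the mass is right, so the test is to run pure one-sugar material. Any reactive measurement can likewise turn something plentiful into something apparently rare. Now consider your plan.

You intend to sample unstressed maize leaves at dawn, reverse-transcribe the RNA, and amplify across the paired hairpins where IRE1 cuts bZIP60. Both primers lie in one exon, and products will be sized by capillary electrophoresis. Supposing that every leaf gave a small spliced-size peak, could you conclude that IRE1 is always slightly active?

Your rare form would also be seen only after its abundant relative had passed through a reaction. The unspliced cDNA corresponds to the one-sugar surfactant, and PCR to the ion source. Arabidopsis bZIP60 gives a false spliced-size peak, probably because of those hairpins. For maize this is only a suspicion, but it would let you mistake an idle enzyme for a working one.

Your pure material is maize genomic DNA. Amplify replicates beside the cDNA, matching unspliced input and cycling, and subtract any spliced-size signal. Claim splicing only where the raw signal exceeds the background mean by three standard deviations. Should dilutions reveal a saturated unspliced peak, give corrected copies from a spliced RNA standard curve, and leave percentages out.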